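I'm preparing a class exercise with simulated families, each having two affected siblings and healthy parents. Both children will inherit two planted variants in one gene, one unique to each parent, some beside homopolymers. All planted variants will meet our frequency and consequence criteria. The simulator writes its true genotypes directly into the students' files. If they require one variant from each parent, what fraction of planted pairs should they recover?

You might fear losing pairs to the frequency cutoff, but you have chosen variants that pass it. What catches my eye is the unconditional parental requirement, since inflexible filters tend to sacrifice real cases that register weakly. Cutting rare contacts from DNA contact maps, for instance, distorts the chromosome positions modelled from them.

For that to happen here, a carrier parent would have to appear as a noncarrier. With real reads, a caller can make that error, particularly beside repeats, so one starts from the siblings' shared variants and checks parental reads. Your files never pass through reads or a caller, however. A variant beside a homopolymer is recorded as faithfully as any other.

Expect every planted pair to be recovered, possibly alongside background pairs that also fit. Have the students keep the rare heterozygous variants shared by both children, group them by gene, and require one from the father and one from the mother, just as you planned.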